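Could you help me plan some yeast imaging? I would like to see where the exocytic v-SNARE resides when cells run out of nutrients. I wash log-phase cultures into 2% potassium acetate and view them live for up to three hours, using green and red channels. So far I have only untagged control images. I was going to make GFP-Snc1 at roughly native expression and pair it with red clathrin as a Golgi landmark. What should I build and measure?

I would change both labels, above all the v-SNARE. Modestly expressed GFP-Snc1 gives little but haze in acetate, so you would miss compartments that its paralog Snc2 shows clearly. Clathrin also leaves the Golgi as starvation lowers PI4P.

1. Fuse one GFP to the N-terminus of Snc2 at its own locus, driven by the SED5 promoter. Make the equivalent Snc1 strain as a comparison.
2. Label the trans-Golgi network with the integral protein Drs2, carrying three C-terminal mCherry copies. N-terminally tagged Tlg2 also works.
3. Check that growing cells have about five Drs2 dots and mostly internal Snc2.
4. Sample soon after the wash and again near the end, taking full stacks about ten seconds apart. Look for one to three enlarged Drs2 foci.
5. Count the cells with foci in each color, then calculate Pearson correlations.

Please verify the Snc2 and Drs2 overlap, since it is inferred from each overlapping with Tlg2 in one strain background. Also, a hazy Snc1 signal does not mean that the protein has stopped working.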